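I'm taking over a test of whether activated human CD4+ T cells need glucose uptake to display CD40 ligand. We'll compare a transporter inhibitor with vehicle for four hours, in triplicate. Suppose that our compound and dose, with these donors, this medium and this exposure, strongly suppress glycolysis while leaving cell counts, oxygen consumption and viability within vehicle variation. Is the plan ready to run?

I'll be reading a pathway's importance from one blocker, which goes wrong if a neighbouring process is also hit and feeds the result. An inhibitor of bacterial sulfide production can even increase the gas, probably by also stopping enzymes that consume it.

For T cells, the neighbour is respiration. WZB117 can lower it at a hundredth of the dose that abolishes glycolysis, though experience differs among labs and each dose needs checking locally. Mere survival wouldn't reassure me.

But our dose leaves oxygen consumption unchanged under the very conditions I'll use, while glycolysis is strongly inhibited. That is exactly what qualifies a dose, and there is no respiratory loss to misattribute. I'll run the plan as written, comparing each donor's treated cells with their vehicle controls.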